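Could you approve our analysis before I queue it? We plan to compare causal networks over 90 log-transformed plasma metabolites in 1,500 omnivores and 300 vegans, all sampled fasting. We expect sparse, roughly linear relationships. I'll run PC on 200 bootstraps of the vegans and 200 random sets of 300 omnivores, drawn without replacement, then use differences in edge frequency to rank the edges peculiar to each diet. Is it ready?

You are asking two opposite questions of unequal groups, with a single procedure. Showing that something is peculiar to a group requires detecting it there and failing to detect it elsewhere. Thinning the data hurts when it falls on the side doing the detecting, whereas on the other side it can help.

Your thinning always falls on the omnivores. A real omnivore-only edge of modest strength may turn up in most fits to 1,500 people, but in a minority of fits to 300, so you would overlook it. You do suppress shared edges that only the bigger cohort can reveal, but in networks like yours that usually fails to repay the loss.

Add one job before you start, so that each direction has its own scheme. Run 200 bootstraps of the omnivores at the full 1,500, with replacement, and rank omnivore-only edges by that frequency minus the vegan bootstrap frequency. For vegan-only edges, keep what you have: vegan bootstrap frequency minus frequency in the sets of 300. In that direction, matching usually equals or improves on full-size bootstrapping in AUROC, which measures how well true differences rank above the rest.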